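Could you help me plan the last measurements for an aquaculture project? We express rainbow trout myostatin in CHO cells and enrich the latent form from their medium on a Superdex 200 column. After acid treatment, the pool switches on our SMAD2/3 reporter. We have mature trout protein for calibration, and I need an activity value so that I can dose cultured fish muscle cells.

Base your doses on the activity that GASP1, a selective myostatin/GDF11 inhibitor, removes. Acid may awaken CHO proteins that mimic myostatin's latency and dose response, so calibration alone could overcount.

First establish that 100 nM GASP1 silences your trout standard. Then measure the activated pool with and without it, convert both signals to concentrations, and multiply their difference by the dilution. What remains should match an acidified empty-vector preparation from the same column fractions. Seek acid-free confirmation using reporter cells expressing the tolloid protease TLL2, whose efficiency on trout protein also needs checking.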